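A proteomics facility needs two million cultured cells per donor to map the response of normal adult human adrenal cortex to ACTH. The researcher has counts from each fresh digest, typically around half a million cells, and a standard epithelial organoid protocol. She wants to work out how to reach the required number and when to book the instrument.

Final yield equals the starting count multiplied by each passage's ratio of cells recovered to cells seeded, so her ratios must multiply to at least four. Standard Matrigel domes deliver high ratios when individual stem cells build whole organoids. Adult adrenal cells instead assemble with their neighbours, and when embedded they tend to grow adherently and mostly disappear at passaging. She should therefore culture them without matrix on low-adhesion plates. Because the ratios drop after about passage three, she should book for that harvest and cover any projected shortfall by starting more wells from more tissue.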